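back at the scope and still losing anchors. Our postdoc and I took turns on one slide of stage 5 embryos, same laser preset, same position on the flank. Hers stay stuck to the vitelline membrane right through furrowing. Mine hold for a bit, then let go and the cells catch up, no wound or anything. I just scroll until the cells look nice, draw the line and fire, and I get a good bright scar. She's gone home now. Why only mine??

Most likely you're focusing deeper than she is. The preset doesn't set your focal plane, and cells look nicest several microns below the surface, whereas the weld has to form where their apical surfaces meet the vitelline membrane. A burn just 2 to 5 microns deeper can give a bright scar with only a weak attachment, which holds at first and gives way when the furrow pulls.

On the next embryo, scroll toward the coverslip until the cell outlines just disappear and you reach the vitelline membrane. You can find it by its autofluorescence with the green gain turned up, or by reflected light. Come back in only until the very tops of the cells appear, staying as close to the membrane as you can, and fire there with the same preset. It will look worse than your usual plane. Check both ends of the line, since the egg curves away, and use shorter, separately focused segments if they aren't both at the surface.

To test it tonight, do three embryos at that plane and three your usual way, noting the depth each time. Follow the cells beside the burn through furrowing, since the scar can stay put while they slide underneath. If her files are on the scope computer, compare her frame just before firing with yours. Faint cell tops in hers and a crisp honeycomb in yours would all but settle it.

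If surface burns still slip, check stage next, since you may be picking younger embryos. Aim for late stage 5, with the cellularization front well past the base of the nuclei. Then compare your line with hers, because length, zoom and number of passes can change the dose or the area welded even with the same preset. Only then raise the power, in steps of about a tenth of the current setting, backing off if you get a lasting bubble or leaking cytoplasm. If nothing holds, have her focus while you fire tomorrow, then swap.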